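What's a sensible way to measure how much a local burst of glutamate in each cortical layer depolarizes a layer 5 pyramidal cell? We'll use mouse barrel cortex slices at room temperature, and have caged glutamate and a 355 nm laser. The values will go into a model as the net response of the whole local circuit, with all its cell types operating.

**Best answer:** A burst like that engages opposing populations, and the quicker can mask the slower. Parvalbumin interneurons fire early after uncaging and probably prevent some excitatory spikes, which is why such maps understate excitatory wiring, more in some layers than others.

It may well happen in your slices. But it is an error only if you want the connections that inhibition conceals. Your model needs the net response, and suppressed spikes are part of that outcome.

Go ahead with ordinary uncaging and leave the interneurons active. Record in current clamp with physiological internal chloride. Flash sites 100 µm apart in pseudorandom order, one every 5 seconds, and average the voltage responses by layer.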